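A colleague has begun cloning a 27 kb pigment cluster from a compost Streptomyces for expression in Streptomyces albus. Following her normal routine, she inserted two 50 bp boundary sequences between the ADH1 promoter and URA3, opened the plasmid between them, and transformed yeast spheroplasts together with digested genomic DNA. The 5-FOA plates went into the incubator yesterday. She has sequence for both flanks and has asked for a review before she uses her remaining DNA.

Short hooks inside the cassette are the standard choice, but they can fail to deliver any clone, probably because they offer too little homology. She cannot lengthen them much where they sit, since URA3 expression tolerates an insert of only about 130 bp. Switching to long arms and abandoning 5-FOA would leave her sorting through mainly empty plasmids.

She should screen whatever grows, as short hooks do sometimes succeed. If nothing is correct, I recommend rebuilding before repeating. She should amplify roughly 1 kb at each cluster boundary, within the genomic restriction fragment, and assemble these arms around the complete promoter–URA3 cassette in their native order and orientation. Only a short linker with a unique PmeI site should separate promoter from gene. After PmeI digestion, a vector that rejoins is still lethal on 5-FOA, while one that recombines through both arms loses URA3 and survives.

The rebuild costs a few PCRs. There is too little evidence to promise a yield, so she should test candidates for both cluster ends and the center.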